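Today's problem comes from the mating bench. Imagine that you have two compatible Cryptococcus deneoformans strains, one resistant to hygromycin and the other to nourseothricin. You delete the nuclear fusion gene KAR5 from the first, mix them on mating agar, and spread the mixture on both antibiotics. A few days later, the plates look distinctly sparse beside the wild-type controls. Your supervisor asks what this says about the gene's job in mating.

Many of you will reason that this fungus makes dikaryons, that dikaryons carry both markers, and that missing colonies must therefore be cells that never fused. But you have assumed that those dikaryons grow. Colony yield is fusion times outgrowth. Where nuclei ordinarily unite early, as they often do here, losing KAR5 from a single parent can cut the yield three- to fourfold while cells fuse perfectly well. In C. neoformans, whose nuclei wait until the basidium, you would not expect that drop.

So how do you proceed? First, find out when your strains' nuclei unite. Color each parent's nuclei differently and look in young fusion products for one nucleus bearing both colors. A lone nucleus is insufficient, since unisexual growth gives you that too.

Second, allow for the loss. With early karyogamy, include platings with three to four times as many cells, and adjust after trial dilutions.

Third, run crosses with zero, one and two mutant parents side by side. You cannot count on a healthy partner for rescue.

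Fourth, divide double-resistant colonies by colonies on plain medium, allowing for dilution. Express that frequency relative to wild type and call it R.

Fifth, and this matters most, look at the cells. Make one parent fluorescent, wait 24 hours, and find about a hundred pairs linked by conjugation tubes. What fraction glow on both sides? That fraction, relative to wild type, is F.

Finally, compare. Low F, as when neither parent has PRM1, means fusion itself fails. If F is about one and R about a third, then R/F suggests that products grow out a third as often, assuming equal pairing.

Notice that you have watched nothing die. Look for accumulated unfused nuclei and, ideally, follow single products. Kar5 may do other things, and the connection with timing rests on only two species and a few backgrounds.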